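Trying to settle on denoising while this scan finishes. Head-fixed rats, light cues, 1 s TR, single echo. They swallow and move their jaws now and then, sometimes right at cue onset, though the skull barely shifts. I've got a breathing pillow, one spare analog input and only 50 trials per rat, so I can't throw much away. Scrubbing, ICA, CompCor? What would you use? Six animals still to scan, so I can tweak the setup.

I'd put a jaw sensor on the spare input and use nuisance regression, because jaw movement distorts the field even with the skull still. A small pneumatic pillow under the chin works, synchronized to the scanner.

Fit one model containing the cues, jaw amplitude and its derivative, four respiratory phase terms and six motion parameters. Censor only the worst volumes, keeping their trials. For rats already scanned, use signal from the jaw muscles as a stand-in.

Add about five CompCor components from ventricles and muscle if noise remains, or ICA if the artifact is spatially distinct. Both can remove real response when swallowing follows the cue, so compare against jaw-quiet trials.

For the remaining six, save phase images too, since they reveal swallows as abrupt field shifts.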